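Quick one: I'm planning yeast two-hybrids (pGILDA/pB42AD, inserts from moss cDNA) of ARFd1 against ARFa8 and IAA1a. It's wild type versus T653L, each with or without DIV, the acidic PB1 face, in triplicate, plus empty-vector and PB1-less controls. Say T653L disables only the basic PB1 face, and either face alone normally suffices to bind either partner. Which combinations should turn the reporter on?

Let's draw each PB1 domain with a basic face and an acidic face, binding head to tail. Wild-type ARFd1 has both. Removing DIV leaves the basic face, T653L leaves the acidic face, and combining the changes leaves neither.

Could yeast distort this by folding or accumulating moss proteins poorly? Roughly a thousand molecules in a three-femtolitre nucleus gives us about 0.5 µM, and galactose-driven expression can exceed that. PB1 affinities are roughly tens of nanomolar to several micromolar, and the reporter needs only partial occupancy, so we would probably need a severe loss of protein to erase a signal. These compact domains need no plant-specific machinery to bind, which makes that unlikely. Removing DIV could also destabilise the remaining face, but we are given that one face suffices, and wild type without DIV checks exactly that.

So on galactose, with either ARFa8 or IAA1a, we expect the reporter on for intact wild type, wild type without DIV, and T653L with DIV. It should be off for T653L without DIV, giving six positive pairings out of eight, although single-face signals may be weaker. The empty-vector and PB1-less controls should stay off.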